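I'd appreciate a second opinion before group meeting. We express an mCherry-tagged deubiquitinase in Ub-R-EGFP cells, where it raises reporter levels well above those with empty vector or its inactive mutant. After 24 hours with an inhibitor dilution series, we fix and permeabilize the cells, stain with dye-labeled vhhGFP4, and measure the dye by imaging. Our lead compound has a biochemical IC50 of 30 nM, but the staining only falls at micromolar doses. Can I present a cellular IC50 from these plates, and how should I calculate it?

Yes, you can use a standard dose-response analysis. The trouble associated with vhhGFP4 arises when it is fused to a deubiquitinase inside living cells. The tightly bound fusion can then preserve the reporter even with catalysis blocked, hiding inhibition until the binding is weakened. In your experiment, the nanobody arrives after fixation, when degradation has already stopped. It cannot have affected reporter turnover, so you have no reason to mutate it.

1. Subtract the staining background measured in cells lacking the reporter, and confirm that the images are not saturated.
2. Average the dye intensity of mCherry-positive cells in each well, and express it as a fraction of the vehicle value.
3. Fit a four-parameter logistic curve against concentration. Report its midpoint with a confidence interval, provided your doses define both plateaus.
4. Check cell counts and mCherry across the series, since toxicity or reduced expression could also lower staining.

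If those checks pass, present the fitted value beside the biochemical one. A compound can readily be a hundred times less potent in cells.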